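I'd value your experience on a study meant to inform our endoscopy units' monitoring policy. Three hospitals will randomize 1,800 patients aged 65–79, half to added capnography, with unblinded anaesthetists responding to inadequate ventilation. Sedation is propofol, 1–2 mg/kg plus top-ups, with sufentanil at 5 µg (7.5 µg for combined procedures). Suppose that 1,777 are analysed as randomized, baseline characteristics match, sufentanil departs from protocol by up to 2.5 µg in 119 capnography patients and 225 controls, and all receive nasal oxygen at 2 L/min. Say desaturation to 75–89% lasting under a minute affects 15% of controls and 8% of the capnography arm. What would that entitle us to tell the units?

Your endpoint comes from the pulse oximeter, which responds to arterial oxygenation and so registers poor ventilation late, especially with supplemental oxygen. Capnography shows apnoea or obstruction within a few breaths, giving time for a jaw thrust or a delayed top-up. Both arms receive 2 L/min, so oxygen doesn't explain the gap, and motion or poor perfusion should produce false dips about equally in each. If capnography did nothing, we would expect similar rates unless something else depressed breathing more in controls.

Sufentanil is the obvious candidate, with departures in about 25% of controls and 13% of capnography patients. However, for that extra 12% of patients to produce a seven-point gap, each departure would have to raise the absolute risk of desaturation by nearly 60 percentage points. That is implausible for at most 2.5 µg, even alongside propofol at this age. If every departure were upward and doubled a patient's risk, the imbalance would explain roughly one to one and a half points. Dosing also followed randomization, so it may partly reflect anaesthetists responding to the trace, which belongs to the policy's effect. I would keep those patients in the main analysis.

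Unblinded staff could also record brief dips differently, but they would have to miss nearly half the events in one arm. That is unlikely with a numerical threshold, particularly if you take it from the monitor logs.

You could tell the units that adding capnography, with anaesthetists acting on it, reduces brief desaturation to 75–89% from about 15% to 8% in patients aged 65–79 under this sedation and oxygen regimen. That is seven points (95% interval roughly four to ten), or one patient spared for about every fourteen monitored. It supports adoption for that purpose, though it does not establish fewer severe or prolonged episodes, cardiac events or deaths.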